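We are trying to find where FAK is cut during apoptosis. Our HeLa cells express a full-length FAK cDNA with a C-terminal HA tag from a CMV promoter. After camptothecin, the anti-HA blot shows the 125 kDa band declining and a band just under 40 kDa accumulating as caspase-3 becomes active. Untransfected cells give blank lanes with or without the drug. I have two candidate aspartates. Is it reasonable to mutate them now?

Yes, make both single aspartate-to-alanine mutants and the double mutant. Reciprocal FAK bands need more groundwork when an antibody sees the endogenous C terminus, because DNA damage can induce the similarly sized protein FRNK from a promoter within an intron of the FAK gene. You are detecting HA on the product of a cDNA. The construct lacks that intron, and any FRNK from the cells' own gene carries no tag, so it cannot account for your band. Cleavage is the sensible working interpretation.

Express the mutants at levels close to that of the wild-type construct, treat them together, and harvest when the fragment is normally clear. Include untreated lanes and a wild-type sample with QVD-OPh as the usual check of caspase dependence. Keep probing for HA, and verify that caspase-3 activation is comparable across constructs.

A substitution that removes the fragment identifies the likely site. The full-length mutant may still decline if it is also cut elsewhere, so score each construct by loss of this particular fragment.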